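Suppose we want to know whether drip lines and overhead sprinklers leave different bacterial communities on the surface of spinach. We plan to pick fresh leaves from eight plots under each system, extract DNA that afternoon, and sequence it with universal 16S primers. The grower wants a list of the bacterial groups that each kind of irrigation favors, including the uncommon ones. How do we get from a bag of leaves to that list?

Most people would grind or swab the leaves, but these primers also amplify chloroplast DNA, and every read spent on spinach is lost to your uncommon bacteria. In the frozen seaweeds Palmaria stenogona and Saccharina japonica, both methods give a larger chloroplast share than washing does, probably because they damage host cells. Washing recovers less DNA, however, and in sea lettuce it has no clear chloroplast advantage over grinding. So spinach needs a pilot.

Prepare three samples your usual way. Shake three more, 1.5–5 g each, in phosphate-buffered saline with 1% BFR Peroxyvir biofilm remover for two hours at 25 °C and 180 rpm. Remove debris at 300 × g for 15 minutes, then pellet the bacteria from the supernatant at 10,000 × g for 10 minutes at 4 °C.

Extract all six with GeneJET Genomic. For kelp you would choose QIAamp Fast DNA Stool, which sequences well despite tiny yields. Check PCR undiluted, tenfold and hundredfold diluted, and sequence with a reagent blank. If washing cuts the chloroplast share and leaves enough reads for uncommon groups, wash the leaves from all sixteen plots.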